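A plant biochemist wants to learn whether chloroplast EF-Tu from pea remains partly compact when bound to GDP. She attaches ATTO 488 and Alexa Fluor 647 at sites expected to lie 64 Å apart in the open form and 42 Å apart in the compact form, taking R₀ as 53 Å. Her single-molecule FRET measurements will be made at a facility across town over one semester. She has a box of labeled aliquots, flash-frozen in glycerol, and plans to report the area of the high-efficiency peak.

**Question 1. Why might that area mislead her?**

From E = 1/[1 + (R/R₀)⁶], her states should appear near 0.24 and 0.80. Freezing and thawing EF-Tu with these dyes can create a population at 0.9–1, even after flash-freezing in 25% glycerol, and this can merge with the compact peak. A spurious fraction f turns a true fraction p into f + (1 − f)p. For illustration, f = 0.15 would make 5% compact look like 19%.

**Question 2. How should she collect her data?**

Above all, she should label small batches shortly before each visit, ideally from recently purified protein, and carry them unfrozen, dark and on ice. The box becomes a backup.

She should record replicate fresh references with GDP and a nonhydrolyzable GTP analog. Before each measurement, she incubates 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, having checked that the pea protein tolerates this. She then dilutes to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA. She confirms that the analog favors the compact form and reproduces her findings in at least three measurements from two purifications.

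**Question 3. When can she trust a stored aliquot?**

She can trust it once it passes the GDP control, which should also open every session. She selects doubly labeled molecules and compares the fraction above 0.9 with her fresh reference. If the excess is larger than the variation among fresh replicates, she labels new protein. Discarding those bursts would remove real compact molecules as well. Because the effect is unpredictable, one passing tube does not clear the box.

The artifact is a practical observation from one protein and dye pair, and her version may behave differently. If thawed samples repeatedly match fresh ones, freezing is reasonable. Shelf life on ice is unknown, so her controls must judge that too.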